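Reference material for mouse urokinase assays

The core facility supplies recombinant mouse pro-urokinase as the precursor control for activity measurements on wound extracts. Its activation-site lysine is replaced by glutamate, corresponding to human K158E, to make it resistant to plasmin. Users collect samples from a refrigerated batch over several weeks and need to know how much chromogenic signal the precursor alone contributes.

Keep this control in 10 mM benzamidine and remove the inhibitor only when the user is ready to measure. Human K158E appears to undergo activating cleavage by urokinase itself at 4 °C, so an unprotected control could exaggerate the precursor's contribution.

1. Add the inhibitor, in PBS at pH 7.4, as soon as dialysis ends. Adding it later cannot undo cleavage.
2. Do any concentrating with inhibitor present, because higher concentrations favor cleavage.
3. Transfer one aliquot into plain buffer by size exclusion before each session, since carryover would make the control read low.
4. Assay it immediately beside a blank and two-chain mouse enzyme. Dispose of the excess, in which cleavage can resume.
5. Check reducing and nonreducing gels, because the column does not remove full-length activated enzyme. Chains that separate only on reduction indicate activation.
6. Log activity relative to the standard from the day of purification. Retire any batch that drifts upward beyond replicate error, even if its gels look normal.

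The human evidence is sparse, its extension to mouse is an assumption, and protection over weeks has not been shown. Follow a small uninhibited sample alongside the first batch to check both the risk and the remedy.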